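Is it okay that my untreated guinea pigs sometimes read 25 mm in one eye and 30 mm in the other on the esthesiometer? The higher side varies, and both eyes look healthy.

Yes, that's fine. Assuming you're using a Cochet-Bonnet esthesiometer in the usual 5 mm steps, 25 versus 30 mm is a single step, the smallest difference you can record. An eye whose threshold lies between those lengths will read one or the other depending on filament angle, the exact spot touched and how alert the animal is. With healthy eyes and a higher side that changes, this is ordinary measurement variation, and there's no reason to exclude the animals.

For your baseline, measure on two or three separate days and average the readings for each eye. If treatment will affect both eyes, average the two to give one value per animal, since they aren't independent. If you'll treat only one, assign the side at random and compare its change from baseline with that of the other eye. A 5 mm shift in one animal means little, although a consistent shift of that size across a group can be real.

To keep the scatter small, touch the central cornea at a right angle until the filament just bends, avoid the lashes and whiskers, and use a fixed rule, such as the longest length that produces a blink in three of five touches. Test before tear measurements or any drops, ideally with the same operator at the same time of day. It also helps to note room humidity and replace a kinked filament, because both affect the force the nylon delivers.

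I'd only look more closely if the same eye repeatedly read 10 mm or more below the other, or if you saw squinting, discharge or haze. In that case, check it with fluorescein.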